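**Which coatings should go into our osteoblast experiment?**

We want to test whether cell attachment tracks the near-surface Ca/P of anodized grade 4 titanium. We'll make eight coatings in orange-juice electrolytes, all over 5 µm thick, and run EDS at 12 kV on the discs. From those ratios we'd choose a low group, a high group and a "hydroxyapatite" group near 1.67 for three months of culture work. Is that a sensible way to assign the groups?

Assign the groups from polished cross-sections of spare discs, and reserve the name "hydroxyapatite" for coatings confirmed by XRD. Face-on Ca/P can be several tenths higher than the section value, and the gap differs among coatings. Your "high" group could end up holding the mostly hydroxyapatite coating while your reference group has none detectable, and you would misread three months of cell data.

Get face-on spectra and thin-film XRD from the spares, then cut, embed and polish them. Take three line scans per coating at 12 kV and 5,000–10,000×, sampling three points per micrometer, and use atomic Ca/P from the outermost 2 µm.

Why the views differ isn't settled. Spectra from above may mix signals from different depths, or there may be calcium-rich residue that wet polishing strips off. Comparing the views can't separate these, since sectioning changes the depth sampled and may also clean the surface.

That uncertainty affects your reporting, because cells could encounter calcium that sections miss. It doesn't change the selection. List both ratios beside your attachment data, and build the groups from sections and XRD.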